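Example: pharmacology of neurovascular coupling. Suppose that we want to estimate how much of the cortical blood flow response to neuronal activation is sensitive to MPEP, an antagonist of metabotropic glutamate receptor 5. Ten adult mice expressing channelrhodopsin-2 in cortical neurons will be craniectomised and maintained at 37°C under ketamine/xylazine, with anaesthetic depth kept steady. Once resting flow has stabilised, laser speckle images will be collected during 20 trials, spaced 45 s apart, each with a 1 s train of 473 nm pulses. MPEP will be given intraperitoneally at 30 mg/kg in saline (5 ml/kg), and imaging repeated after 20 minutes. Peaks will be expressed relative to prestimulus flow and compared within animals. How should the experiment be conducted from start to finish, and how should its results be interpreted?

A before-and-after comparison assumes that the preparation stays stable apart from the drug's action. The injection could disturb it, but 5 ml/kg is only about 0.125 ml of saline in an anaesthetised mouse. Any disturbance should be small and gone within 20 minutes, so it is unlikely to mimic appreciable inhibition.

Normalisation also assumes comparable resting flow, which should be checked because a raised baseline would shrink the percentage response. Finally, the astrocytic mGluR5 model arose largely from young tissue, and adult astrocytes express little of this receptor. That limits the mechanistic interpretation but does not impair a measurement of MPEP sensitivity.

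The experiment can proceed as planned. Once flow is stable, record the 15-minute baseline block, inject fully dissolved MPEP, wait 20 minutes and repeat with identical illumination and region of interest, monitoring temperature, breathing and anaesthetic depth. Exclude laser-contaminated frames, convert speckle contrast to a flow index, and average the trials within each mouse. Calculate the sensitive fraction as one minus the ratio of the post-drug to pre-drug peak increase, and summarise it across the ten animals. Saline-injected time controls would quantify any drift. A fall from 20% to 15%, for example, means that a quarter of the response is MPEP-sensitive, while no change indicates little sensitivity under these conditions. Neither result identifies the cell type involved or, at this dose, guarantees mGluR5 specificity.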